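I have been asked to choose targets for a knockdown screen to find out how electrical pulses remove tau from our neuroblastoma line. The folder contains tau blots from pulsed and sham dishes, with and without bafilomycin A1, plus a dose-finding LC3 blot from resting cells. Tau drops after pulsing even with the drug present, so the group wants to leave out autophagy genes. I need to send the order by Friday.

Most people would start by trusting the dose-finding blot and crossing off autophagy. But pulsing can erase most of bafilomycin's LC3-II buildup, so resting cells cannot justify that cut. I need vehicle-sham, drug-sham and drug-pulsed dishes, treated continuously and lysed as pulsing ends, before markers can rebuild. Loading-normalized LC3-II should rise with the drug and stay high with pulses. If it drops, my block is unverified and autophagy genes stay on the order. Evidence for this interference is thin, so I will let our own cells decide.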